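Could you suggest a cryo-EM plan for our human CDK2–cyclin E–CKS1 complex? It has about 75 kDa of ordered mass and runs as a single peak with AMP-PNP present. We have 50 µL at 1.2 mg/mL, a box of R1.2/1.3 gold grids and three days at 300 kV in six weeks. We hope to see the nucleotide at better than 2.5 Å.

Your biggest risk is that CDK–cyclins can adopt essentially one orientation on these grids, whatever the column profile. That blurs the map along one axis, and tilting later only partly repairs it.

1. Get the lysine-rich cryo-EM additive peptide that resembles the N-terminus of cyclin B1. It has 21 residues and a charge near +4.
2. Bring the complex to 0.4 mg/mL in 40 mM HEPES pH 7.9, 200 mM KCl and 2 mM MgCl₂.
3. Add nucleotide and 200 µM peptide on ice. Reserve some sample without peptide, as the additive has not been widely tested.
4. Put 4 µL on plasma-cleaned grids at 5 °C and 100% humidity, blot for 1–2 seconds and plunge.
5. Well before your booking, take at least 500 movies of each sample through 3D refinement. Compare viewing angles and directional resolution.

Spend your three days only on grids giving well-spread views and streak-free density. Your target is then plausible, though not guaranteed. Inspect the substrate-binding grooves afterwards for bound additive.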